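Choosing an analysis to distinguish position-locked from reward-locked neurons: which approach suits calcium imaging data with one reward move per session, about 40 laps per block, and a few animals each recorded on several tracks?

I'd compare each cell's tuning before and after the move in track and reward coordinates, and test it against shuffles. Forty laps per block is ample.

- Build maps from deconvolved activity in roughly 5 cm bins, excluding speeds below 2 to 5 cm/s. Drop the first five to ten laps after the move, or wait until licking has shifted.
- Keep cells with significant spatial information and reliable odd versus even lap tuning in both blocks. Report cells that gain or lose fields separately.
- Cross-correlate the two maps, circularly if the track loops. A peak within about 15 cm of zero indicates position locking, and one equally near the reward displacement indicates reward locking. Leave the rest unclassified.
- Require the correlation to beat the 95th percentile of 1,000 shuffles with each lap independently rotated. Also shuffle cell identities between blocks to estimate chance class fractions.

Show fractions for each track within each animal, since tracks can differ substantially. In CA1, an animal's second track can be more reward-locked than its first, even once familiar. This varies between labs, so check for an effect of track order before pooling. A mixed model or hierarchical bootstrap handles the nesting, but with few animals, consistency across mice is your best evidence.

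Use a GLM with position, reward distance, speed and licking, cross-validated by whole laps, if you care about mixed coding or need to separate reward locking from slowing. For future sessions, move the reward by well over a field width and include some sessions without a move to measure drift.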